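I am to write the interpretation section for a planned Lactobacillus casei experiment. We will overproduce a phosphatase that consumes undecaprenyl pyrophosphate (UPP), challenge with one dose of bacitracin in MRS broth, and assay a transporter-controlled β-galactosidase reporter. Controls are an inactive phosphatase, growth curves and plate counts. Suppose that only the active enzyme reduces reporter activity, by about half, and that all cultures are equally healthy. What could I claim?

All these controls ask whether the manipulation is harmful or needs catalysis, and none asks whether its effect is selective. An active enzyme might disturb a whole pathway, muting many responses without slowing growth. That too would disappear with the inactive version.

Such muting can occur when Bacillus subtilis overproduces its UPP phosphatase, and it extends to drugs with different targets. Why is unknown, and the picture across labs is mixed, so I must check rather than assume it here. For now I could claim only that catalysis lowers output. Saying that the transporter senses UPP-bound drug might give a general effect a specific explanation.

I will write that halving alone is inconclusive, and request full subinhibitory curves for bacitracin and for a drug that activates the same transporter through another target. I will also ask for a complemented phosphatase deletion, since accumulation may be more informative. We will compare plateaus, normalize, and fit half-maximal doses. My claim of UPP dependence will wait for a bacitracin shift that the control drug lacks.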